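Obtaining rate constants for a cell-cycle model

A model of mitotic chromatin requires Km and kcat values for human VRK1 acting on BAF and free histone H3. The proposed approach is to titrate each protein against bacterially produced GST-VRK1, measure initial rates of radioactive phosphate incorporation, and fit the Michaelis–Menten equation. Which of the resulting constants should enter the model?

A quick fit would give cellular VRK1 an H3 rate that belongs to the fusion preparation. In this assay, removing GST leaves BAF labelling intact but makes free H3 labelling undetectable, so sensible BAF constants cannot vouch for the H3 values.

Measure rates with cleaved, His-tagged or FLAG-tagged VRK1 from the outset. Before fitting, run that enzyme alongside equimolar fusion on both proteins, keeping signals unsaturated. Expect no measurable rate on free H3 without GST, although this does not imply inactivity on every form of H3. Enter the BAF constants and exclude the fusion's H3 constants.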